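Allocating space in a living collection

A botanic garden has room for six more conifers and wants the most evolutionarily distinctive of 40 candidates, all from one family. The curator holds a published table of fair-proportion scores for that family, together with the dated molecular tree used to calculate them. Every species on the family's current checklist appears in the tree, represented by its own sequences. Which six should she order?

She should sort the 40 published scores and order the top six. Extra care is needed when a table mixes tree-derived scores with values imputed for species absent from the phylogeny. Those values can run high or low depending on the method, and findings vary enough that the bias needs checking clade by clade. Here, matching the tree to the checklist settles the matter. Every species was placed from its own sequences, so nothing was imputed and all scores share the same basis. She can rank them directly without building new trees.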